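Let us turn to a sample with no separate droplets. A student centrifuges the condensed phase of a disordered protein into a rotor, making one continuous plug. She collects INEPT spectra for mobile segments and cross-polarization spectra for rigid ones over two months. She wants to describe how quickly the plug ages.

The standard analysis makes INEPT fall as cross-polarization grows, which wrongly assumes constant signal per mobile molecule. Even in a plug, INEPT can strengthen and sharpen despite accumulated solid, probably because the remaining liquid protein tumbles faster. So draw two curves. Let solid appear within hours, and let INEPT rise modestly, even after cross-polarization levels off. Not every laboratory sees this, so check yours. Measure both transverse relaxation times and divide the area by exp(−tH/T2H − tC/T2C), using your total proton and carbon transfer delays. That estimates the relative mobile population.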